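Read hastily, an RNA sequencing peak can put a cut two nucleotides from its true position. In a *Bacillus* mutant, some cuts leave hydroxyl ends, which a method capturing only monophosphate ends cannot see until the cell trims them. Any selective method can likewise show nothing where its target exists in another form.

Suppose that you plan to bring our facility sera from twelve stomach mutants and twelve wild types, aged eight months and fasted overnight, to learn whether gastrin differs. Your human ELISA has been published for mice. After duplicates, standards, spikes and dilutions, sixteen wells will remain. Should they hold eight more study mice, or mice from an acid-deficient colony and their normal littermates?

Your assay was also designed around one form, and may be blind to another. Its antibodies are the capture step, and mouse gastrin may be the end that escapes. A real elevation would then look like equality, however many mice you added.

Choose the colony sera. A published human kit can miss even established mouse hypergastrinaemia. Unlike the RNA case, the cause is unsettled, so you need a biological control alongside your technical checks. Run four animals with known high gastrin and four matched littermates in duplicate, and read those wells first. If the expected gap is missing or much reduced, we will report the plate as uninformative and recommend a mouse-validated radioimmunoassay on unthawed aliquots.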